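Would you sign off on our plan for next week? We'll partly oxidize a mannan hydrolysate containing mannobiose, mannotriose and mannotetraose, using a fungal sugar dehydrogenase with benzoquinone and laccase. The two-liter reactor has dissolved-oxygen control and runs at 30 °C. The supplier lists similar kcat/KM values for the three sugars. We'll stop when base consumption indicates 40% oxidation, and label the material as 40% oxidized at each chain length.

Oxygen starvation is the familiar hazard at that scale, but your controller covers it. My hesitation is over the label, which makes a claim about each member of a mixture from one bulk reading and constants normally obtained on pure compounds. Such constants offer a hypothesis about how a catalyst divides its effort over a long run. If the division turns out otherwise, the bulk reading looks just the same.

Your titration counts an acid equally whichever chain it came from. One fungal AA3_1 dehydrogenase favors longer cello- and xylo-oligosaccharides in mixtures more than its constants imply. There is no confirmed explanation, and the largely semi-quantitative evidence doesn't extend to mannose chains. Should your enzyme behave similarly, though, mannotetraose would be above 40% and mannobiose below, and anyone using the material would inherit the error.

So do one small experiment first, because comparable single-sugar efficiencies are no guarantee of comparable conversion together. Run the hydrolysate in triplicate with the reactor's acceptor concentration, oxygen level and enzyme dose per reducing end. Take samples at roughly 20%, 40% and 60% overall conversion. Separate the sugars and acids by hydrophilic interaction chromatography, calibrating each individually, and verify that sugar plus acid is constant for each length, since contaminating mannanase would also remove long chains. If all three conversions agree at your stopping point, go ahead. Otherwise, analyze the finished batch the same way and put the three measured values on the label.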